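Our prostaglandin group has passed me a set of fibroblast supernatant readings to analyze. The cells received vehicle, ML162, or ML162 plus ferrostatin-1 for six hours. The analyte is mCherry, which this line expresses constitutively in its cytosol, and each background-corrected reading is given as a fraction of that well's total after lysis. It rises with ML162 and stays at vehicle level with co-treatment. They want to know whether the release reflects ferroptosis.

Can I take this rescue at face value? With a prostaglandin I would hesitate, since ferrostatin-1 can lower what healthy cells synthesize, and dying cells stop consuming the oxylipins in their medium. But these readings are of a preformed cytosolic protein that escapes when membranes rupture. There is no peroxide-dependent secretion to suppress, and the medium supplies none for cells to consume. I will compare the three groups as usual, report released fractions with confidence intervals, and interpret the return to vehicle level as evidence of ferroptotic lysis.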